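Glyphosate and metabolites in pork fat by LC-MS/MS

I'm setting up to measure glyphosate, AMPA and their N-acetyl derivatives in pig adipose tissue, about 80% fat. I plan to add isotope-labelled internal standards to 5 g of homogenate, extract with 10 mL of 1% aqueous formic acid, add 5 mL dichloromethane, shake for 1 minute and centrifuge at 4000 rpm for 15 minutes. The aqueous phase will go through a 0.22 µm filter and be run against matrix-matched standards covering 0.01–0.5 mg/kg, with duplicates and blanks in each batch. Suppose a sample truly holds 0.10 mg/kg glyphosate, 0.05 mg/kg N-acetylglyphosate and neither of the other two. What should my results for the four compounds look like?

My 5 g portion holds 0.50 µg of glyphosate and 0.25 µg of N-acetylglyphosate, with about 4 g of fat and under 1 mL of water. Full extraction into roughly 11 mL gives about 46 and 23 ng/mL, far below any solubility limit and within reach of a suitable LC-MS/MS method. Both levels sit inside the calibration range.

Could dichloromethane take them away? With the fat it forms roughly 9 mL of organic phase, so even a 10% loss would need an organic-to-water distribution ratio above 0.1. At about pH 2 to 3 these compounds are highly polar and largely ionic, and I would expect ratios of roughly 0.001 or less. Precipitated protein might retain a little extract, but the labelled standards were added beforehand and should share that loss, leaving the ratios unchanged.

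Could the acid convert N-acetylglyphosate to glyphosate? Complete conversion would add about 0.04 mg/kg of glyphosate, so a 10% rise would require a quarter of the amide to hydrolyse. That generally takes stronger acid, heat or prolonged storage. A brief, unheated extraction in 1% formic acid followed by prompt analysis should convert very little, and nothing here should cleave glyphosate to AMPA.

I also consider loss of the acetyl group in the ion source, which can give a signal in the glyphosate channel. That signal appears at the retention time of N-acetylglyphosate, and the two differ enough in charge to separate on a suitable column, so it shouldn't inflate the result.

I expect about 0.10 mg/kg glyphosate and 0.05 mg/kg N-acetylglyphosate, each expressed as itself and within roughly 10 to 20%. AMPA and N-acetyl-AMPA should be undetected, reported as below the quantification limit, which would be 0.01 mg/kg if the lowest standard is validated.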